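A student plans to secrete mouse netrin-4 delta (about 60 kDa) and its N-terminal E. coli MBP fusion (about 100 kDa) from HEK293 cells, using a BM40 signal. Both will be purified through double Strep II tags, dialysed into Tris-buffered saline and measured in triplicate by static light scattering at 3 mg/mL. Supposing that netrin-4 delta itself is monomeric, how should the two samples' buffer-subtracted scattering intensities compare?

For dilute proteins much smaller than the wavelength of light, buffer-subtracted scattering is proportional to mass concentration multiplied by weight-average molar mass. Both samples are at 3 mg/mL in the same buffer and have nearly the same refractive index increment, so their intensities should follow their particle masses.

The fusion would scatter more than its monomer mass predicts if MBP drew it into oligomers. However, MBP is a highly soluble monomer, and 3 mg/mL of fusion is only about 30 μM, well within the range where MBP stays monomeric. Secretion from HEK293 cells gives little reason to expect otherwise, since MBP naturally folds after export across a membrane and has no cysteines to form intermolecular disulfides. With netrin-4 delta also monomeric, the particles should be about 100 and 60 kDa.

Each fusion molecule scatters (100/60)² times as much, but there are only 60/100 as many per millilitre, leaving a ratio of 100/60. The MBP fusion should therefore scatter about 1.7 times as strongly as netrin-4 delta alone.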